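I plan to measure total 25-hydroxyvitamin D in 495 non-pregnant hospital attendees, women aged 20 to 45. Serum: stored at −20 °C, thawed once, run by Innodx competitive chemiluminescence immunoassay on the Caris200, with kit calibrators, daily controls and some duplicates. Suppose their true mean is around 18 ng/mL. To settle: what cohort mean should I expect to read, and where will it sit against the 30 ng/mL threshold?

My first thought is whether the analyte will reach the instrument intact. In serum, 25-hydroxyvitamin D is protein-bound and very stable, so ordinary storage at −20 °C and one thaw should cost little, provided the tubes are sealed and mixed after thawing. Even a 5% loss would only take 18 ng/mL to about 17.

Next I wonder whether the assay will see all of it. A competitive immunoassay has to release the molecule from vitamin D binding protein, and unusually high concentrations of that protein can cause under-recovery. Pregnancy is the main setting for this, and it is excluded here. Some women will be taking oestrogen-containing contraceptives, and some hospital attendees will have liver or kidney disease, but I would expect them to add individual errors without moving the cohort mean much. As a rough illustration, a 20% under-reading in a fifth of the women would lower it by about 0.7 ng/mL.

That leaves method bias from calibration and antibody specificity, including unequal recognition of the D2 and D3 forms. Daily controls and duplicates mainly establish consistency, so a steady offset could go unnoticed. I have no sound basis for assigning a particular direction to this kit, and would allow roughly 10 to 20% either way. That could noticeably change the proportion classified below 20 ng/mL. However, reading a true mean of 18 as 30 would need a positive bias of about 67%, far beyond what I would expect from a functioning routine assay.

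I would expect a measured cohort mean close to 18 ng/mL, or 45 nmol/L, with roughly 15 to 22 ng/mL plausible once method bias is allowed for. That puts it about 12 ng/mL below the 30 ng/mL threshold, and most individual women should fall below the threshold too.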